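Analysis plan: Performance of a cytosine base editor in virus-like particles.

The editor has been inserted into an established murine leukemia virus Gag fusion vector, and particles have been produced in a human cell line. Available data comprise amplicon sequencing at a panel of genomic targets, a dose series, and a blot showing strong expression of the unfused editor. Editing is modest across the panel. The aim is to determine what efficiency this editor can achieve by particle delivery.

The usual analysis would take the plateau from the inherited vector as the editor's ceiling, which can understate its ability severalfold. The editor is translated together with Gag, so native Gag codons can restrict its supply however well it expresses unfused. Helper Gag-Pol still assembles particles, and underloaded ones could saturate uptake and flatten the curve.

**Constructs.** Our primary comparison will therefore be native versus human-codon-optimized Gag in the fusion. Codon choice will follow the producer cells, regardless of recipient species. Gag's amino acids, the export and localization signals, cleavage site, tag, editor sequence and separate helper will remain constant.

**Production.** Both versions will be prepared in parallel, starting from 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid per 75 cm² flask.

**Loading.** Editor will be quantified by tag or Cas9 ELISA, and capsid by p30 ELISA. Particle number will be estimated as 0.2 × p30 molecules / 1,800, taking 20% of p30 as particle-associated, at 1,800 copies each. Editor-to-p30 ratios will distinguish fuller particles from more numerous ones.

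**Editing.** We will obtain a dose curve for each version, then calculate within-site differences across the panel at a matched dose.

**Interpretation.** A joint increase in cargo and editing will identify supply as a limit. No increase in cargo will prompt an expression check and a fusion-to-helper titration. An increase in cargo alone will direct attention to guide loading, release, uracil repair and deaminase activity.

**Reporting.** Each efficiency will be attributed to its formulation. Recoding can roughly double AncBE4max content, but the mechanism is unknown and other cargoes are untested, so we will claim a benefit only if our comparison shows one.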